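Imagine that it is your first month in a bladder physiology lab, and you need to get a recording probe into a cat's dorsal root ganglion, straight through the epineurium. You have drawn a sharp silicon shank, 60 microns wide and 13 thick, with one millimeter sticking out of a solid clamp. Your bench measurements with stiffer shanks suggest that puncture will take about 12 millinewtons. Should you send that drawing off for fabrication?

Most of you would take Euler's load, π²EI/(KL)², assume the tissue pins the point, and put in K = 0.7. You get 37 millinewtons, a threefold margin, and you feel safe.

But think about poking a wet grape. The point skids, or it catches and the grape rolls. When a ganglion does that, K approaches 2, the fixed-free value. Because K is squared, you lose a factor of eight, and your shank folds at under 5 millinewtons. You cannot choose which contact you get, so start from K = 2.

Thickness is then the cube root of 12F(2L)²/(π²Ew). Put in your force, length and width, with 169 gigapascals for E, and you get 18 microns, where pinning gave nine. Update the force for that thickness and solve again. Only now do you add your margin for scatter and fabrication error.

The evidence here is modest, comes from excised tissue, and does not cover designs right at the limit. So film repeated insertions into fresh ganglia at realistic angles, and look for the sudden force drop that marks puncture.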